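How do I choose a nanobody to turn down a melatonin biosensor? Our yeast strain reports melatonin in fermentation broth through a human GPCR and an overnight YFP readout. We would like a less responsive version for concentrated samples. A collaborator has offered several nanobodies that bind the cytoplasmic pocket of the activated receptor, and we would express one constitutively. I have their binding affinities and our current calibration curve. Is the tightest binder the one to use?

Measure each nanobody's effect in your sensor strain before choosing, because a tight binder could turn the sensor up. Express each one, plus an irrelevant control, from the intended promoter and run overnight melatonin titrations. Subtract the fluorescence of reporter-free cells, then divide each nanobody's signal by the control's, separately at zero and maximal melatonin. For damping, you need a stimulated ratio reproducibly below one.

Affinity and binding site cannot predict that ratio. Below reporter saturation, the output fold change is roughly the surface receptor fold change multiplied by the fraction of signaling retained per receptor. Human GPCRs often traffic badly in yeast, and a stabilizing nanobody can apparently act as a chaperone. If it halved signaling per receptor but put six times as much on the surface, your output would triple. Gains can range from twofold to more than tenfold without a basal rise, although other pairs inhibit strongly.

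Evidence for this enhancement is limited and may not extend to your receptor. If a candidate brightens the sensor, measure surface receptor with and without it to check the explanation.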